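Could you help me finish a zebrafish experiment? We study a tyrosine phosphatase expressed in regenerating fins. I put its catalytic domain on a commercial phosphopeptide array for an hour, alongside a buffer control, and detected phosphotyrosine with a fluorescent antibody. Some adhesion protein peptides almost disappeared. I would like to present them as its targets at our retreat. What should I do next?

Present them as candidates for now, because your domain may be covering those peptides without removing phosphate. Start by repeating the array with equally concentrated inactive mutant, which can erase even more spots than wild type. Keep shared hits under investigation, as they could reflect substrate trapping. Then look for the domain on the slide with its own antibody, and see whether a urea strip brings phosphotyrosine staining back. Finally, follow soluble hits, a random non-hit and a known substrate by HPLC. Call a peptide a substrate once its dephosphorylated form accumulates.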